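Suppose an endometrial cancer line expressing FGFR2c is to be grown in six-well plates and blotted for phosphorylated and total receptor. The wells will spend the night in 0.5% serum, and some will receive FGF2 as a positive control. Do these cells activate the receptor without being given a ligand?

A basal band reflects receptor activity at lysis, which needs both a responsive receptor and a stimulus. The positive control supplies its own stimulus, so it tests only responsiveness. In these cancer cells, overnight starvation can lower endogenous FGF2 and basal phosphorylation while leaving that control strong. A blank lane can therefore conceal what is probably an autocrine loop. It follows that you need unstarved cells too. Labs' results differ, and some FGF loops in other cell types survive without serum, so measure phosphorylation and endogenous FGF2 in both 10% serum and starved wells. If starvation lowers the signal, keep full serum.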